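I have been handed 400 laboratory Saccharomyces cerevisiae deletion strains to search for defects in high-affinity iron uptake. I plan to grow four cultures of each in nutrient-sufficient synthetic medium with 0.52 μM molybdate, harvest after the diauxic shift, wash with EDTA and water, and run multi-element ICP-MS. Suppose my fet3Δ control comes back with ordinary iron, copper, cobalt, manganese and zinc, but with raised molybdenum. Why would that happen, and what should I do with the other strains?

I shouldn't throw that control out. Under these conditions, losing FET3 or FTR1 lifts Mo by anything from a fifth to twofold while iron shows no significant change. Losing CTR1, which brings in the copper this uptake needs, at least doubles Mo. So a list based only on low iron could omit exactly what I was asked to find.

Why Mo? The likeliest explanation is that the cells are short of iron they can use, though Mo might just be responding to weak respiration, whatever its source. Certain mitochondrial, vacuolar ATPase and transcription mutants accumulate it too, so I need a second round.

First I'll normalize for biomass and plate, compare each strain with the collection median, and keep anything with high Mo, low Fe or low Cu at a false discovery rate of 0.05. Then I'll test iron-chelator sensitivity, iron-regulon induction and rescue by iron or copper, plus glycerol growth with and without those metals. I must read these together, since uptake mutants can respire badly and mitochondrial faults can switch on the regulon. Every high-Mo strain goes into round two, however ordinary its iron.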